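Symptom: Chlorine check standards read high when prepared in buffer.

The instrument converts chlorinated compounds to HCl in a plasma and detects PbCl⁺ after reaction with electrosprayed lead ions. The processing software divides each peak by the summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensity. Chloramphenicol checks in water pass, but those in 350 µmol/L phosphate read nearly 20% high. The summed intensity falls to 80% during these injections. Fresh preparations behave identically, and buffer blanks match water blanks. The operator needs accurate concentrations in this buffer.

Likely cause: The software is overcorrecting. It assumes that chlorine response falls in step with the reagent ions, but with lead in phosphate, expect only about a third as much loss. Phosphoric acid converts the monitored ions to PbH₂PO₄⁺, which is thought to remain able to ionize HCl. Lead favors chloride, as its aqueous formation constants suggest.

Remedy:

1. Turn off the normalization and inspect the raw PbCl⁺ areas.
2. Inject one chlorine concentration in water and at several phosphate levels bracketing your buffer.
3. Calculate S, the blank-subtracted area in phosphate divided by that in water. Compare it with f, the fraction of reagent ions left. Finding S well above f confirms the overcorrection.
4. Widen the scan to look for PbH₂PO₄⁺. Its presence shows conversion, although it does not prove that the ion reacts.
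5. Divide unnormalized results by the measured S, then confirm recovery with a spiked sample.

Limits: Lead's tolerance is untested above about 500 µmol/L phosphorus and in complex matrices. Do not expect it from an unselective metal such as barium.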